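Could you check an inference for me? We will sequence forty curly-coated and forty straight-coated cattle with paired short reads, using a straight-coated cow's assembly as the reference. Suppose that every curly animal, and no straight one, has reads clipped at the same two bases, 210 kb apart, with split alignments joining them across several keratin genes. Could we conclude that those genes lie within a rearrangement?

Your evidence for location would be entirely the software's choice of best match, made in a genome that may lack the sequence you are after. When the right answer isn't on offer, a partial likeness can win. The match then fails wherever the likeness stops, which is the same place every time.

Imagine that curly animals have a few extra kilobases at one site, bordered by a repeat that also occurs at the other. Their reads could align to that second copy and be clipped at its edge. Straight animals would have no such reads to misplace. You would see everything you describe, and draw a 210 kb event around undisturbed genes.

So you could say only that trait-associated clipped reads map there. They may mark real breakpoints, but neither sharpness nor perfect association proves it. Run long-range PCR across each site in both homozygous classes, with primers in cleanly aligned flanks, and read the products on a long-read instrument. A site that matches the reference in curly animals is probably intact. Put the allele you recover into the reference, remap all eighty animals, and check that both clusters go.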